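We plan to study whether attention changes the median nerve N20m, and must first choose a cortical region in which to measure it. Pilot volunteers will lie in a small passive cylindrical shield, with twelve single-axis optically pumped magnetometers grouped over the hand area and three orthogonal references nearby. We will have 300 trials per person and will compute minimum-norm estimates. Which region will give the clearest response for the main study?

The clearest region is the one with the best signal-to-noise ratio (SNR), so the choice depends on the interference left in the data.

Write the twelve readings as b = s + Nh + e. Here s is the brain's field, h is a uniform field, each row of N is a sensor's unit sensing direction, and e is other noise. The least-squares estimate of h is N⁺b, where N⁺ is the pseudoinverse. Subtracting the fit leaves Pb = Ps + Pe, with P = I − NN⁺. This is first-order homogeneous field correction (HFC).

The uniform term has vanished, but so has any part of s that resembles it. With this array, the sensor N20m roughly halves. Noise generally falls further, even after reference regression, so SNR rises, while minimum-norm amplitudes drop only slightly.

Ranking regions after regression alone would cost roughly two-thirds of the best source SNR and move the winning site backwards, away from central cortex. The main study would inherit that choice. Therefore, proceed as follows.

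1. Notch out mains frequencies, filter to 3–150 Hz, discard bad channels and regress out the references.
2. Apply P, built from the remaining channels, then epoch, average and estimate sources.
3. Repeat without P, using identical channels, trials and inverse method.
4. Calculate SNR = |peak mean − baseline mean| / baseline standard deviation, with a 3 ms peak window and a baseline from −0.2 to −0.1 s.
5. Compare each person's highest sensor and source-region SNR, and their positions, between versions. The gap may be smaller at the sensors.

The best site reflects noise as well as signal, so it does not measure localisation accuracy. It also varies between people, so judge it across the group.

If SNR generally rises and peaks at plausible sites, choose your region from the corrected data. Report both rankings if results are mixed, and otherwise choose from the uncorrected data.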